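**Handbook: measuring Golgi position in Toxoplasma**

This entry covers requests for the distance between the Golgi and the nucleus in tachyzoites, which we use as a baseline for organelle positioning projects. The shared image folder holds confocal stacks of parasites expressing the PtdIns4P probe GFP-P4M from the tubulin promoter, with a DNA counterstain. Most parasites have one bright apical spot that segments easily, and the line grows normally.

1. Hold off measuring from that spot. Abundant P4M binds tightly and can induce a cluster of undersized vesicles carrying dense granule cargo, even in normally growing parasites.
2. Stain this line and probe-free parasites for the cargo GRA3. Clustering largely confined to probe-expressing parasites means the probe made your landmark.
3. Collect new images with the weaker binder GOLPH3 or dim P4M, keeping expression levels at which GRA3 matches the control, because these leave cargo undisturbed.
4. Confirm the landmark with the trans-Golgi marker TgSORTLR before measuring, because apical position alone cannot identify the Golgi.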